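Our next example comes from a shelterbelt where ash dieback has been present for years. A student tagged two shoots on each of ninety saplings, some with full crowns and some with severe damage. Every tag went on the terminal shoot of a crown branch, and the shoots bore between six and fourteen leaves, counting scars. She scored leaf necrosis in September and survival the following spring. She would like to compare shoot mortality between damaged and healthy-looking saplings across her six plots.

Can she use all her shoots in one analysis? Think about when that would mislead her. On ash with dying crowns, tags often end up on vigorous collar sprouts, typically carrying more than 20 leaves. Limited field evidence suggests that these can fare far better than ordinary shoots, so a sample rich in them understates the damage to the sickest trees.

Now look at what she tagged. Every shoot ends a crown branch, and none had more than fourteen leaves. Both groups of trees are represented by the same kind of growth. She has no vigorous class to separate, and the straightforward comparison is right.

She should code any shoot killed by girdling beneath its annual growth as missing, since its own leaves may be blameless. Then she fits the usual pair of binomial models, with random effects for tree and plot. The first relates leaf necrosis to crown status and tree cover. The second relates shoot death to those variables, necrosis probability and defoliation. She reports the odds ratio for crown status with its interval, and reads it as it stands.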